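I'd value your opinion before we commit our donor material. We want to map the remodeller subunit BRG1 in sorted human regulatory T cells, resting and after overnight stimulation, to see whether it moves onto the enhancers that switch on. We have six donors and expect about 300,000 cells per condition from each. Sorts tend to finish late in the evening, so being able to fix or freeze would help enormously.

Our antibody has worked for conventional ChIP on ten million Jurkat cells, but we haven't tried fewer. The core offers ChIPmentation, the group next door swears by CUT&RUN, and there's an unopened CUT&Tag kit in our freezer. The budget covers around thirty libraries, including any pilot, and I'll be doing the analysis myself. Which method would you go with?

I'd go with the core's ChIPmentation on double-fixed cells. Your antibody already works in ChIP, pellets can be frozen, and BRG1 is captured better with 2 mM DSG for 30 minutes before 1% formaldehyde for ten. CUT&Tag is my last choice, because its open chromatin bias could mimic recruitment to activated enhancers.

Spend four libraries piloting 300,000 spare CD4 T cells, two by ChIPmentation and two by CUT&RUN next door using cryopreserved cells. Switch to CUT&RUN if its enhancer signal is clearly better. If both are weak, pool donors in pairs.

That leaves twelve BRG1 libraries, two controls (for ChIPmentation, one pooled input per condition at similar depth) and twelve for H3K27ac on about 50,000 cells reserved per sample to define the enhancers. Process each donor's pair together, and include donor in your DESeq2 design. Opening chromatin can inflate ChIP too, so check that BRG1/input rises at these enhancers without an input dip. Confirm by ChIP-qPCR that key gains disappear in BRG1-knockout CD4 cells.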